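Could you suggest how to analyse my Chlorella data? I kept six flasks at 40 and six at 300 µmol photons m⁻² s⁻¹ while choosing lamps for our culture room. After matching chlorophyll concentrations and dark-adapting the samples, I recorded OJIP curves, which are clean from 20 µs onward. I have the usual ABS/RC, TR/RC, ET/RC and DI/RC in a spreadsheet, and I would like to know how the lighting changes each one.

First allow for excitation sharing between photosystems. Your spreadsheet ignores it and so underestimates the fluxes. Sharing can vary with culture lighting enough to create or invert a difference.

Take every curve's readings at 50, 100 and 300 µs, FJ at 2 ms, and peak Fm. Compute the observed rise W = (F100 − F50)/(FJ − F50), its unconnected expectation WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5), and VJ = (FJ − F50)/(Fm − F50). The curvature is C = (WE − W)/[VJ × W × (1 − WE)].

Scale each sample's fluxes by its own 1 + C, and compare the lamps with and without scaling. Evidence for this model is limited, so check which version fits chlorophyll per cell.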